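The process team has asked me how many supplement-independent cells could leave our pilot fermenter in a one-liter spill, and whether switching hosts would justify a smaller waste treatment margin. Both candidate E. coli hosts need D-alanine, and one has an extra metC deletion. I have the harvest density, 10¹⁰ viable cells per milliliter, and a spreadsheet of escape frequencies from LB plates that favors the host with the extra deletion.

The multiplication is easy: a liter holds 10¹³ cells, so expected escapees equal 10¹³ times the frequency. Everything hangs on that frequency, and mine comes from agar on which poorly walled escapees probably lyse. I could be about a log too low, and the preferred host might offer no real margin. Simply scaling both numbers won't work, because the shortfall varies by strain and is known for only a few.

Before sizing anything, I'll request paired plating of washed, independent cultures of both hosts on LB and protective agar. The latter is equal parts of two separately autoclaved stocks, one with 200 g/L sucrose and 10 mM magnesium sulfate, the other with 75 g/L brain-heart infusion and 20 g/L agar. Viable-count plates get 200 µg/mL D-alanine. I want final counts after they plateau at 37°C, with escapees confirmed on their source medium.

I'll carry each host's higher frequency, with its confidence limits, into the spill calculation. Survival in our wastewater needs a separate check. Meanwhile, I'll mark the LB estimate as provisional and recommend keeping the present treatment margin.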